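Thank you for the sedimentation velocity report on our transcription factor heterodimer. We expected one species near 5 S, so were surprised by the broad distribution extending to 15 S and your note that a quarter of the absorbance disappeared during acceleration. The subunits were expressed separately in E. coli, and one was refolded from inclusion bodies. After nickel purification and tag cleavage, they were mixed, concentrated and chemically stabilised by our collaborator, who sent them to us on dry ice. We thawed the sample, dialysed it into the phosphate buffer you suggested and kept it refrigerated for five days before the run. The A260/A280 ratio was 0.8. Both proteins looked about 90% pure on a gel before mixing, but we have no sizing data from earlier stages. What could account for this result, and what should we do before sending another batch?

The likeliest cause is the chemical stabilisation, assuming this means cross-linking. In concentrated protein, it can join neighbouring heterodimers, giving a broad distribution and aggregates large enough to pellet during acceleration. Formaldehyde at the 1% used on cells would be a particular suspect, as it can aggregate purified protein within 10 minutes. Please ask your collaborator for the reagent and dose, protein concentration, reaction time and quench.

Next I would suspect the refolded subunit, since gel purity says nothing about folding, followed by aggregation during freezing, dialysis or storage. Your ratio of 0.8, against about 0.6 for pure protein, also suggests some nucleic acid, which can bridge transcription factors, although scattering raises it too.

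First, run the remaining sample, unspun, on reducing SDS-PAGE. A ladder or smear above the heterodimer supports excessive cross-linking. Avoid boiling if formaldehyde was used, as heat reverses it.

For the next batch, include nuclease treatment and a 1 M NaCl wash on the nickel column. Purify each subunit by size exclusion, then the complex. If the refolded subunit elutes in the void, try co-expression or refolding with its partner.

Please send it fresh and unfixed, at an A280 of 0.5 to 0.8, with matching buffer containing at least 150 mM salt. Sedimentation velocity rarely needs fixation. If it proves essential, cross-link at 0.1 to 0.2 mg/mL, quench and repeat size exclusion. I would titrate BS3 in amine-free buffer, as it usually preserves overall shape. If you must use formaldehyde, keep to 0.1% for 10 to 20 minutes. Either way, include an unfixed control.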